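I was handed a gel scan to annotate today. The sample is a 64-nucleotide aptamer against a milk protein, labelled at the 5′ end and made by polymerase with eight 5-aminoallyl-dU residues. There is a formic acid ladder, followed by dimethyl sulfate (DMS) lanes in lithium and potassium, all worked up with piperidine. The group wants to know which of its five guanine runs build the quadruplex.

My first need is a correct band list. I cannot skip those eight residues as I would thymines, since aminoallyl-dU cleaves in both reactions. Each skipped one would push my later labels toward the 3′ end, and one bordering a protected run could masquerade as an exposed guanine.

I will count A, G and aminoallyl-dU in the ladder, count G and aminoallyl-dU in the DMS lanes, and score only guanines. This behaviour is only lightly documented, so if the numbering stays unclear I will request a thymine version and see which bands disappear.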